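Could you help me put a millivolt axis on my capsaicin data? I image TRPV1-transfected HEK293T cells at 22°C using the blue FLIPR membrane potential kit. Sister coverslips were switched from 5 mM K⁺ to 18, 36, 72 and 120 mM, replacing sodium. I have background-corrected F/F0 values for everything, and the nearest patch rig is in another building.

Start with a Nernst fit: regress ln(F/F0) on ln(K/5) above 10 mM, leaving the intercept free. The slope estimates |z|, the dye's apparent charge magnitude, and ΔV = (25.4 mV/|z|) × ln(F/F0).

You can land within about 10% of clamp values, provided K⁺ sets the potential. In HEK293T it may not, so compare z with −0.7, an approximate, lightly validated target. Magnitudes from 1 upward suggest undersized answers, a risk with assumed Goldman-Hodgkin-Katz permeabilities. Well below 0.6, your cells may be depolarising less than predicted, inflating answers twofold or more. In that event, use that rig before quoting millivolts.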